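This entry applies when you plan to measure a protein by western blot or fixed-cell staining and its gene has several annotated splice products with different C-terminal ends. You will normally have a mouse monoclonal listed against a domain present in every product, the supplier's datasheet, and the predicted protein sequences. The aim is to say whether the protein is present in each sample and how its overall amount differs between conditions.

1. **Obtain the full residue range of the immunogen.** Ask the supplier if necessary, because the antibody can bind anywhere within it. A clone against fly Mmp1, catalogued against a shared domain, misses an isoform containing that domain because recognition depends on a spliced tail. Treat this as a risk for any clone whose immunogen enters variable sequence.

2. **Group identical proteins.** Differently named isoforms can have the same sequence, and each group needs checking only once.

3. **Align each group with the whole immunogen.** Expect recognition of those containing all of it. If every group does, proceed with your measurement.

4. **Mark partial matches as uncertain.** An isoform can contain most of the immunogen and be missed. It can also differ from the immunizing isoform and still be detected.

5. **Express uncertain isoforms separately if your conclusion depends on them.** Give each a FLAG tag, and include the immunizing isoform as a positive control. For a GPI-anchored protein, first try placing the tag just upstream of the anchor signal. That position keeps Mmp1-PC stable and active, but needs checking in other proteins.

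6. **Probe one blot with both antibodies.** A workable starting recipe is mouse monoclonal supernatant at 1:100 and rabbit anti-FLAG at 1:2000, imaged in separate fluorescence channels. A tag-only band indicates an expressed but unrecognized isoform. Confirm expression with a common-domain antibody. If you intend to stain cells, check the constructs by staining too.

7. **Record the pattern for this clone alone.** Sequence shared only by recognized isoforms is a candidate epitope and a provisional guide to untested ones. Another clone from the same immunogen may behave differently.

8. **Match your claim to the coverage.** Use the clone for the isoforms it demonstrably recognizes. If it misses one, report it as isoform-selective and measure total protein with an antibody raised entirely against shared sequence.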